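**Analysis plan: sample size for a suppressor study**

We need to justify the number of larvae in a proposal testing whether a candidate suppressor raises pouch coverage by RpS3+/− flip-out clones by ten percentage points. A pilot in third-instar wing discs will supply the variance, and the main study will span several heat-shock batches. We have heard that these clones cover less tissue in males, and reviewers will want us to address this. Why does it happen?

**Rationale.** Coverage is indeed lower in males, and the likeliest reason is that their Minute cells grow more slowly relative to the surrounding wild-type cells. Growth is favoured because late third-instar border apoptosis in these clones shows no detectable sex difference. Less likely candidates are developmental timing and a gradual loss of cells that one late stain would miss. The gap is not an artefact of X-linked FLP dosage or the flip-out construct. We will call it lower coverage, since it could arise either within the Minute cells or through competition.

A pooled pilot would count this gap as noise and inflate the required sample. Unequal sex ratios in the main study could also create a false rescue, which a large sample would not by itself correct.

**Procedure.**

1. For the pilot, we will sex about 15 males and 15 females per genotype from one heat shock, with both sexes drawn from the same vial.
2. We will measure one disc per larva and calculate coverage as 100 × loser area / pouch area.
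3. We will compare the sexes within each genotype and estimate the suppressor's effect within each sex.
4. We will calculate the standard deviation, s, within each sex and genotype, and take the larger of the two values for the sex to be studied.
5. For 80% power at a two-sided 5% level, we will use approximately n = 16s²/d² larvae per genotype, where d is ten percentage points, rounding up and allowing for damaged discs.
6. Every main batch will contain same-sex controls, and batch will enter the model, because coverage varies between batches within one sex.
7. We will separately score the fraction of loser cells within 8 µm of the border that are positive for cleaved Dcp-1, as a suppressor can reduce death while leaving coverage unchanged.

We will budget for a females-only main study, sized from the female pilot variance.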